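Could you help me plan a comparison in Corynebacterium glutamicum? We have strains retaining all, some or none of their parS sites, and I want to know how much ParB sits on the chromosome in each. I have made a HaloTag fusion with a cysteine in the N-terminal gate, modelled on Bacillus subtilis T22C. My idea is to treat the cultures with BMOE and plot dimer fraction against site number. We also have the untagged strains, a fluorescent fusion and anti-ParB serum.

Make ChIP-qPCR your primary assay. BMOE reports the gate's current conformation, and a state needed for loading need not persist afterwards. In B. subtilis cells, the T22C dimer is barely detectable even with every parS site present, although ParB is strongly enriched there. Much of the localized protein apparently has an open gate, presumably because CTP hydrolysis outpaces closure. Your whole series could therefore sit at background.

Blocking hydrolysis is no remedy. Such B. subtilis mutants close largely without parS, accumulate closed clamps off DNA and spread differently along the chromosome.

1. Grow the untagged, hydrolysis-proficient strains in matched, replicate cultures. Fix with formaldehyde, shear the DNA and save an input sample.
2. Immunoprecipitate with your serum, since tags can reduce enrichment.
3. Run qPCR at each parS position, its flanks and a distant locus. Calculate recovery as precipitated DNA divided by input DNA, correcting for the input fraction saved. The strain without parS supplies the baseline.
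4. For totals, use ChIP-seq, ideally with a spike-in. Subtract background and integrate over entire enriched regions, setting windows from the observed profiles. Peak height confuses amount with spreading. Report relative occupancy.
5. Check the ranking by imaging the fraction of fluorescent ParB in foci.

The gate behaviour is known from B. subtilis, so your homolog needs its own test if conformation also interests you. Begin with the strains having all and no sites. Treat chilled cells with 0.5 mM BMOE for 15 minutes on ice, quench, label the HaloTag and run SDS-PAGE. Divide all dimer bands by total ParB signal, counting internally cross-linked protein as monomer. Include a C-terminal reporter equivalent to E279C to distinguish an open gate from failed chemistry. Cross-link the intermediate strains only if the extremes separate, and continue to take chromosome association from ChIP.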